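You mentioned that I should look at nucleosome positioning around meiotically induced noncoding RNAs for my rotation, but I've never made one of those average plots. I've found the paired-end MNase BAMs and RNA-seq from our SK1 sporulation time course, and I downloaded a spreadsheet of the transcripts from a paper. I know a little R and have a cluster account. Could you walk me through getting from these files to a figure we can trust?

I'd use deepTools to plot nucleosome centres around the transcription start sites (TSSs), with one line per time point and a heatmap underneath.

First check that the spreadsheet and BAMs use the same assembly. Published coordinates are often S288C, while your reads may be aligned to SK1, and matching chromosome names don't guarantee a match. If they differ, lift the coordinates over or map the transcript sequences to your assembly. In R, export a six-column BED file including strand, subtracting one from starts if they're 1-based.

Next, confirm that these RNAs are induced in your time course, since even a minority of misclassified entries can give the average a feature the rest lack. Count with featureCounts using the correct strand setting, including coding genes for normalisation, and use DESeq2 to put those up at least twofold at adjusted p below 0.05 in induced.bed. Save the rest as unconfirmed.bed. Those with good coverage but no rise are doubtful members, while those with few reads are undecided. Antisense transcripts need stranded RNA-seq. Inspect a dozen in IGV, since inaccurate 5′ ends blur the average.

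Index the MNase BAMs and run this on each as a cluster job:

`bamCoverage -b t0.bam -o t0.bw --MNase --binSize 1 --normalizeUsing CPM`

That takes the centres of 130 to 200 bp fragments. Exclude rDNA with `--blackListFileName`, then combine your time points:

`computeMatrix reference-point --referencePoint TSS -S t0.bw t4.bw -R induced.bed unconfirmed.bed -b 1000 -a 1000 --binSize 10 -o matrix.gz`

`plotProfile -m matrix.gz --perGroup -o profile.pdf`

Each set gets its own panel. Describe the class from the induced set, leaving out features seen mainly in the unconfirmed one, and check that the pattern holds at 1.5-fold and threefold cutoffs. Run plotHeatmap on the same matrix to see whether a few loci drive the average.

To trust it, make the same plot for coding genes using annotated TSSs, not start codons. You should see a depleted region just upstream, a sharp +1 nucleosome and peaks about 165 bp apart. If not, check coordinates and strand. Also compare fragment lengths with bamPEFragmentSize, because unequal digestion can mimic occupancy changes.

For the final figure, show uninduced noncoding RNAs alongside, state the number of loci, and check that replicates agree. Plot transcripts that share a coding gene's promoter separately, as its chromatin can dominate the signal.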